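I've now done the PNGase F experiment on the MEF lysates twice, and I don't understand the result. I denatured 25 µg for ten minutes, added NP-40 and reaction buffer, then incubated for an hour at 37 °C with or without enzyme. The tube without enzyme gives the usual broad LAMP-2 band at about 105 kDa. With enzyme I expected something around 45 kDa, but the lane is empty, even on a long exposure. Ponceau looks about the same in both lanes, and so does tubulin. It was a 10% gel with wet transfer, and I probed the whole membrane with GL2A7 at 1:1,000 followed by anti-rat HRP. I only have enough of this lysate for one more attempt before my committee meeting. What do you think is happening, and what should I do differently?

Most likely the digest worked and GL2A7 no longer recognizes the product. This clone can lose its mouse LAMP-2 signal after PNGase F, possibly because its binding depends on the glycans, so you'll need a different antibody to see the shift. That doesn't happen in every lab, so confirm it as below. Your mock clears the heating step, and the Ponceau and tubulin argue against general degradation or poor transfer.

1. Reprobe an existing membrane before spending any lysate. Use a rabbit antibody against the cytoplasmic tail of mouse LAMP-2A, which has no glycans, remembering that it detects only that isoform. A band around 40 to 50 kDa in the digested lane alone settles it. Tubulin runs close by, so strip first and check for residual signal.
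2. If only the mock lights up, consider aggregation or proteolysis of the newly exposed protein. Signal at the top of the lane suggests aggregation, so heat the finished digest in sample buffer at just 37 °C for 30 minutes. Add protease inhibitors to the digest too.
3. Rehearse on any spare mouse cell lysate, sampling at 0, 5, 15 and 60 minutes with tenfold diluted enzyme, alongside a full digest. A band that fades as it drops with GL2A7 but persists with the tail antibody confirms epitope loss. For a digestion control, probe LAMP-1 with C54H11, which still binds after PNGase F.
4. Only then digest your last aliquot beside a mock, splitting both between the two LAMP-2 antibodies.

If the antibody can't arrive before your meeting, show the partial digest, since any stepwise shift still demonstrates N-glycosylation. Or try Endo H, which leaves complex glycans and should preserve the GL2A7 signal. Neither will give you the core mass.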